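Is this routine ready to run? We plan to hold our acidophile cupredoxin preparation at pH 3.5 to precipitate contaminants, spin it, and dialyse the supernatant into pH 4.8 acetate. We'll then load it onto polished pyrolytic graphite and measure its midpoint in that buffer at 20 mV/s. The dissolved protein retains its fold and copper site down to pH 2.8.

Most readers will wonder about stripping out the copper, but your treatment stays within the range where the site is intact.

An acid step in a protein voltammetry protocol does raise another question. A protein can tolerate acid while free and still be permanently inactivated by it on an electrode, apparently because adsorption helps to deform it. Taken to pH 3.5 on graphite, this cupredoxin loses almost its entire wave, and restoring 4.8 doesn't help.

That requires acid and electrode together. Your protein meets the acid in solution, and dialysis removes it before any graphite is involved. The film only ever experiences pH 4.8, where it gives a clear wave.

Go ahead as written: precipitate, spin, dialyse to 4.8, then load and scan.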